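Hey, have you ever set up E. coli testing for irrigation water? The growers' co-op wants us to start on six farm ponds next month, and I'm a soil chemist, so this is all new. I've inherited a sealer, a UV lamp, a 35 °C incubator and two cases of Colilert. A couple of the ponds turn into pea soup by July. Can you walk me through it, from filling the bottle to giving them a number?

Colilert is an easy place to start, and you have the expensive parts. You'll also need Quanti-Tray/2000 trays with the matching sealer insert and comparator, sterile 120 mL bottles, pipettes and sterile water. Check the reagent's expiry, that the lamp is 365 nm, and that the incubator holds 35 ± 0.5 °C.

- Sample near the irrigation intake, at the same spot each time. Wearing gloves, plunge the bottle mouth down to about 30 cm and turn it to fill, avoiding scum and sediment. Leave headspace and note recent rain.
- Carry it on ice, unfrozen, and aim to set up within six hours.
- Shake well, measure 100 mL and dissolve one reagent packet in it. Pour into the tray, tap out bubbles and seal.
- Incubate for 24 to 28 hours, or 18 to 22 if the box says Colilert-18.
- Count the large and small wells that are both yellow and fluorescent, at least as strongly as the comparator. Those are E. coli, while yellow alone means other coliforms.
- Look up both counts in IDEXX's table, multiply by any dilution factor, and report the most probable number (MPN) per 100 mL.

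For the pea soup, use 10 mL of sample plus 90 mL of sterile water and multiply by ten. This makes the wells easier to read and raises the ceiling from about 2,420 to 24,200. Go to 1:100 if needed, but don't filter out the algae, because bacteria go with them. A tray of equally diluted sample without reagent helps you judge background color.

Run a sterile blank each batch and a known E. coli control each lot, and autoclave used trays or send them out as biohazard waste.

Growers commonly use benchmarks of a geometric mean of 126 and a statistical threshold (roughly the 90th percentile) of 410 per 100 mL. Ask the co-op now which limits and sampling frequency their auditors expect, and whether they require an accredited lab.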